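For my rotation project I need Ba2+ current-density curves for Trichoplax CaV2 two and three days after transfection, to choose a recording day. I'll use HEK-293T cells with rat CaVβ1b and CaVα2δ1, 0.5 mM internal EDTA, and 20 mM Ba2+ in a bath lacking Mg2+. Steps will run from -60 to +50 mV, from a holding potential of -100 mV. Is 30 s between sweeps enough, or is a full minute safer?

Neither interval is enough by itself. Thirty seconds gives this channel reproducible currents in Ca2+, but in Ba2+ its peaks drop from sweep to sweep at either spacing. By the time you reach the positive voltages, your current densities will reflect all the earlier pulses as well as the voltage and expression level.

What stops the drop is a short, strong hyperpolarization, and your solutions and subunits are the ones in which it works. Build each sweep like this:

1. Rest the cell at -100 mV for 30 s.
2. Take it to -200 mV for 50 ms.
3. Go straight to the test voltage and measure the peak.

These are working values and may not be the best possible ones. Keep an eye on your seals, which can suffer at -200 mV.

Your steady Ba2+ currents will be smaller than the first one you would get from an ordinary step, so don't read that as poor transfection. Use this sequence for every sweep on both days, divide the peaks by cell capacitance, and pick your day from those curves.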